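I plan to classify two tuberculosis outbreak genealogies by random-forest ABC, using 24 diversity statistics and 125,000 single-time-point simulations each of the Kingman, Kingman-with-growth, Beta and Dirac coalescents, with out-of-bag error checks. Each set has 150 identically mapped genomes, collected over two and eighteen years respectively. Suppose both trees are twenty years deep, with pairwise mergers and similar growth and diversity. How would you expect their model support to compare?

The forest learns which patterns of diversity go with each model, but only from the trees you simulate, and all of yours have their tips at one time point. A genome collected early has had less time to accumulate mutations, and it can sit very close to the ancestors of later isolates.

Would that be enough to matter? It depends on the sampling window relative to tree depth. Two years out of twenty is about 10%, so that set is reasonably close to your simulations. Eighteen out of twenty is 90%, with tips scattered almost from the root to the present. That changes branch lengths, pairwise distances and the frequency spectrum, and the resulting uneven trees can resemble those produced by multiple mergers. Identical mapping doesn't remove that difference.

So I wouldn't expect matching support. The two-year set should lean towards Kingman, with growth if it is appreciable. The eighteen-year set is at real risk of spurious Beta or Dirac support, although I can't say which model would win or by how much. Out-of-bag error won't warn you, because it is calculated on the same single-time-point simulations.

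I'd simulate with the actual collection dates. You could also pass serially sampled Kingman trees through your current forest to measure how often it miscalls them. Until then, I wouldn't read a difference between the outbreaks as a difference in transmission biology.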